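It is tempting to assume that whatever accumulates in an enzyme assay is the enzyme's product. Yet when an oxygenase makes a peroxide ring, the extra iron in the buffer can leave an isomer in its place, probably by splitting the oxygen–oxygen bond. The enzyme is then assigned the wrong reaction.

Similarly, joining two stereochemically pure amino esters through a sulfamide, using heat and excess base, can yield mixed stereoisomers. The base probably removes protons that then return on either face. In both cases the working conditions generate a new form without changing the mass.

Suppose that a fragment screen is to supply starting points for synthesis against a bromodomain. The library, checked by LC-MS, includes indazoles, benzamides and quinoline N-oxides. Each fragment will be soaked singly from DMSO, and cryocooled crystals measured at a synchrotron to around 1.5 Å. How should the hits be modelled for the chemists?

Some of these molecules bring a fragile bond into an energetic measurement, which invites unnoticed isomerisation. The N-oxides are the suspects, with X-rays in place of iron or hot base. Modelling straight from the catalogue could send chemists off elaborating a scaffold that the map never showed.

On limited evidence, a quinoline N-oxide can transfer its oxygen to a ring carbon, apparently during data collection. Iron can be left out of an assay, but diffraction needs its beam, so each such hit must be identified afresh. Calculate a difference map with the site free of ligand and waters, exclude a flipped ring, and locate the oxygen. Where it may have migrated, refine the N-oxide and the 2-quinolone identically, each with its own restraints. Model a mixture only if both oxygen sites show density. Deposit the observed species, and tell the chemists both what was soaked and what was modelled.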